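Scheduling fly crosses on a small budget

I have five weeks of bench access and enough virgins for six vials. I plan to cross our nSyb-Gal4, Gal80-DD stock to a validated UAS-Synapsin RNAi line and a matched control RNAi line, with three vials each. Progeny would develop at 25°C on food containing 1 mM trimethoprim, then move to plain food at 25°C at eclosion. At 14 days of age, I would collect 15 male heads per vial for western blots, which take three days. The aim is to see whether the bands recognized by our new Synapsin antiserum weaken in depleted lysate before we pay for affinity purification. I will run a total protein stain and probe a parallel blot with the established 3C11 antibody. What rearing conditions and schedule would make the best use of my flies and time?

Your schedule fits the time available. At 25°C, adults should emerge around days 10 to 12, reach collection age around days 24 to 26, and give finished blots by about day 29. That leaves nearly a week spare.

The question is whether anything justifies slower rearing. Trimethoprim stabilizes Gal80-DD, but that may not fully contain a strong neuronal driver at 25°C, so the hairpin could act during development. In a study of adult function, such leak would confuse the interpretation, and cooling the crosses could help. You are only asking whether bands weaken when Synapsin is depleted. Early knockdown serves that purpose just as well, and flies survive without Synapsin, so it should not cost you heads.

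I would set up the three vials per genotype at 25°C as planned, with trimethoprim during development and plain food from eclosion. Two weeks without the drug gives existing protein time to turn over. If 3C11 confirms depletion relative to total protein, antiserum bands that fall with it are probably Synapsin.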